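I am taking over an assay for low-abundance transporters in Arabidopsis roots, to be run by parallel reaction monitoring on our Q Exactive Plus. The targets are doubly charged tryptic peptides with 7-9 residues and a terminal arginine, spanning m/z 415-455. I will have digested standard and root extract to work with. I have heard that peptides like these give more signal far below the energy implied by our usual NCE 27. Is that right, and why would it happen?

Yes, it is right. On this instrument they usually do best at a direct collision energy (CE) of 10-12. The standard conversion, CE ≈ NCE × (m/z ÷ 500) × 0.9, turns NCE 27 into about 21 at m/z 435. That is around twice what I am likely to want, and nudging it by a few units would not reveal the peak.

The reason is harder to pin down. Smaller ions of the same charge need less energy, but NCE already adjusts for m/z, so size alone is not the answer. Perhaps a mobile proton lets these short chains break so readily that additional energy ruins the fragments I want. Or the calibration or direct CE scale could be out of step with the formula. I can choose settings from measured curves without deciding between those ideas.

First, I'll make up the standard at about 50 fmol per injection and put the method in direct CE mode. I'll begin at 10, which is as low as the instrument goes, and add 2 each run. For a score, I'll total the areas of each peptide's ten biggest fragments. Once the total is unmistakably dropping, I'll stop and take the best point. A curve that slopes downward all the way is common, and I'll write that up as a maximum at the instrument limit.

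Next, I'll run NCE as an independent series, with 27 included, and compare the actual areas. Direct CE nearly always comes out ahead here, though I'll let the odd peptide keep NCE if it does better there.

Then I'll look at those fragments in digested root extract. If background overlaps one, I'll pick a cleaner quantifier and consult its individual curve for the energy.

I'm drafting the method with every target at direct CE 10, and I'll raise a value only where I see more clean signal.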